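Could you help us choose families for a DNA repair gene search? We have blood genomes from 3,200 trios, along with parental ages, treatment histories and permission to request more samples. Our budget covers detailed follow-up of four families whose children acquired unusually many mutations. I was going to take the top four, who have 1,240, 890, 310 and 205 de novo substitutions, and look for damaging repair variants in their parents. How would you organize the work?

Hold off on that ranking, because your top two may have perfectly ordinary mutation rates. When a clone carrying a deletion dominates a parent's blood, variants inherited from the lost stretch appear new. They are true heterozygotes in the child and phase to one parent, just as a repair defect would predict. Parental depth filters can miss the problem. Counts near a thousand are especially suspect, though too few cases are known to draw a boundary.

1. Fit a negative binomial regression with an identity link: expected count = b0 + b1 × paternal age + b2 × maternal age. Flag studentized residuals at P < 0.05/3,200, using a t distribution with 3,197 degrees of freedom.

2. Plot every flagged child's calls along the genome. This matters most, since a repair defect scatters mutations while a parental deletion packs them into one region.

3. At each cluster, compare both parents' heterozygous-to-homozygous ratios with other participants'. Look for one parent with both lost heterozygosity and occasional alternate reads, inspecting rejected calls too. Lower depth suggests deletion, but copy-neutral loss should mislead you equally.

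4. For unclear cases, request another tissue from that parent, where the variants should be heterozygous. Many should also be catalogued polymorphisms, unless your pipeline discarded those.

5. Mask the region and recount. If the remainder matches the parents' ages, the family offers no reason for a repair gene search.

6. Drop such trios and any of poor quality, then refit. Huge counts can conceal the moderate outliers you want.

Choose your families from those with dispersed excesses. Favor a significant excess from one parent, judged against the normal paternal share of about 77%, then examine signatures, chemotherapy before conception and biallelic repair defects. Balanced phasing with surplus allele fractions below 0.4 instead suggests postzygotic mutation, possibly a clone in the child's blood.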